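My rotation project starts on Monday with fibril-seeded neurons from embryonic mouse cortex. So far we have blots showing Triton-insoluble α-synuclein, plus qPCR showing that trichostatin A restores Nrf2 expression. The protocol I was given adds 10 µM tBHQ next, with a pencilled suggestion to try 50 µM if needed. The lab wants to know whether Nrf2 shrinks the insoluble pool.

What would an unchanged band tell me? It would say very little, because tBHQ can induce Nrf2 targets in these neurons without reducing α-synuclein. Its own oxidative stress is the suspected, unconfirmed reason. Going to 50 µM would deplete glutathione and kill more cells.

My first week should go on choosing the compound. I'll set CDDO-TFEA at 5, 50 and 250 nM against tBHQ at 1, 10 and 50 µM. After 8 hours I'll measure Srxn1 in astrocytes for activation, and Jun in astrocyte-free neurons for stress. Plotting Jun against Srxn1 lets me compare the compounds at the same activation. Extra neuronal wells will give survival at 24–48 hours. I want strong Srxn1, baseline Jun and no deaths, which probably means 250 nM CDDO-TFEA.

Only then will I fractionate, after 8 hours of 1 µM trichostatin A and 24 hours of activator. The insoluble band should weaken while soluble monomer holds. I'll reserve lanes for each drug alone and for treated Nrf2 knockouts, where I expect no reduction.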